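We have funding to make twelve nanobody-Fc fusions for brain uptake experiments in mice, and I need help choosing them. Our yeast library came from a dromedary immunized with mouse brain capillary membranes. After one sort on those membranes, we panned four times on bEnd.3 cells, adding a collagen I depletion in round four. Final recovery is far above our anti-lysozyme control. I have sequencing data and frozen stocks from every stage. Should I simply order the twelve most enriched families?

First repan your membrane-sorted stock, removing yeast that bind decellularized bEnd.3 matrix at the start of every round. Capillary preparations carry extracellular matrix and bEnd.3 cells lay it down, so many of your leading families may bind basement membrane, which lies behind the barrier you want to cross. The lysozyme control cannot expose them, and late depletion on collagen I probably missed most.

1. Allow a week for matrix plates. At 90% confluence, add 500 kDa dextran sulfate for 4–6 days. Test the dose, because some recipes use 5% and others much less. Strip the cells briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, avoiding enzymes. Rinse extensively and check that matrix survives.
2. Keep each round at 4°C in PBS with 1% BSA. Block the matrix and an ordinary confluent plate for 30 minutes.
3. Put 8 × 10⁶ induced yeast in each matrix well of a six-well plate, using enough wells for tenfold diversity coverage. Rock gently for two hours.
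4. Combine the free yeast with two washes and move them straight onto the cells. Rock for another two hours and wash three times.
5. Scrape into SD-CAA, plate dilutions, and expand the rest. Scrape and plate the matrix wells for counts only.
6. Calculate Q = (recovered from cells / applied to cells) / (recovered from matrix / applied to matrix). Repeat until Q is well above one and cell recovery clearly beats your control.

Then resequence, test the leading families on both substrates, and choose twelve whose soluble proteins stain both live cells and brain vessels. Sections alone would pass basement membrane binders.

Support for this procedure comes from lamprey receptors, although the cause should apply to nanobodies. Check your round-four pool on the first matrix plates. If its binding there is at background, you can keep your present ranking for clone testing.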